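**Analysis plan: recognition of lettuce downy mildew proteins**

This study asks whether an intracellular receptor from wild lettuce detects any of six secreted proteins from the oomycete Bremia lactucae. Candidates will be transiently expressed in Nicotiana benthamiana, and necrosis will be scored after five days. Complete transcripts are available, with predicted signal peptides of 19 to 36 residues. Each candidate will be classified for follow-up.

Classification will rest on several constructs per candidate, because excessive trimming can abolish recognition, while a retained signal peptide can also prevent it. We will clone each complete coding sequence and test it beside its predicted mature form in one vector. Predictions exceeding about 30 residues, or disputed by a second program, will prompt additional deletions at five-residue intervals from 20. Reproducible, receptor-dependent necrosis from any construct will count as positive. No single negative will exclude a candidate. Since this spacing rests on limited fungal evidence, we will report every construct separately to assess it.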